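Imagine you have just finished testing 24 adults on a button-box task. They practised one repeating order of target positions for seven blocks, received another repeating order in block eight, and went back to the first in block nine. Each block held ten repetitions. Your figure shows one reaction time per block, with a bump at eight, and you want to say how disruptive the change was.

Your bump is probably too small. People start adapting within two or three repetitions, which lowers the peak, and need about as long to readjust afterwards, which raises the baseline. Replot median correct times by repetition. For initial cost, subtract the end of training from the first two transfer repetitions, skipping unpredictable opening trials. For adaptation, take early minus late transfer, less the same difference in block seven. Score recovery in block nine separately. The timing rests on limited gaze evidence, so check your curve, and keep the whole-block score if transfer is flat.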